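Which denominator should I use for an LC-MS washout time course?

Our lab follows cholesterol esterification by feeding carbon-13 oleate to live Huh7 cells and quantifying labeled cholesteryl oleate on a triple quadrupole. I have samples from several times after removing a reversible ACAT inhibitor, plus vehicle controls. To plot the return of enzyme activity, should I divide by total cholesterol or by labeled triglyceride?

Neither will work. Blocking ACAT enriches the cholesterol in its immediate surroundings, even when the cellular total stays flat. After washout, that stockpile drives labeling above vehicle, whatever the detector.

Repeat the series, lyse in CHAPS, and dilute into phosphatidylcholine/taurocholate micelles carrying a fixed excess of cholesterol (1.8 mM). Add carbon-13 oleoyl-CoA for ten minutes at 37°C, then quantify labeled ester per milligram of protein against time-matched vehicle. Inhibition can survive this handling, but confirm that unwashed cells give a dose response with your compound, because dilution could hide some.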